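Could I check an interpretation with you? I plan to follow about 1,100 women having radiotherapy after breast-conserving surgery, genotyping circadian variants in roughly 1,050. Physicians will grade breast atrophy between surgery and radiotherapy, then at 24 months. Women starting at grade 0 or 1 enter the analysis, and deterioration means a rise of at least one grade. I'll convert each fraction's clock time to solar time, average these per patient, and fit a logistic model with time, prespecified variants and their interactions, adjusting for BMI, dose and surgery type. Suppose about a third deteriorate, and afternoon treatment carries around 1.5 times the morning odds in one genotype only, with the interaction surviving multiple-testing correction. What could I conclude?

I start with what an atrophy grade responds to, which is visible loss of volume, largely judged against the other breast. Radiation causes that, but so do scar contraction and the settling of postoperative swelling or seroma. Some of the third who deteriorate would probably have done so without radiotherapy. To create your pattern, though, surgical settling would have to be commoner in afternoon patients of one genotype only. I see little reason for that, so it is more likely to dilute the interaction.

Next I ask what else travels with treatment time. Appointments can reflect age, employment, travel distance and, if there are several sites, a centre's technique and grading habits. If timing had no biological effect, these could still produce an afternoon excess, but I would expect it across genotypes, since neither schedulers nor patients know who carries what. A false interaction would need something more particular, such as ancestry tracking both genotype and centre strongly. That seems unlikely to dominate, and adding centre and ancestry would check it.

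Finally, I wonder whether averaging distorts the exposure. Daytime treatments don't wrap around midnight, so the mean is meaningful. Women with mixed appointments land near the middle, which loses some detail but shouldn't manufacture a genotype difference.

So I think you could conclude that the association between treatment time and two-year worsening of atrophy differs by genotype, consistent with circadian modulation of late radiation damage. The corrected, prespecified interaction is the right evidence for that. The 1.5 is an odds ratio, corresponding roughly to 29% versus 38% if that genotype's overall rate is about a third, and it applies to women starting at grade 0 or 1. It wouldn't establish that the variant itself is causal or that rescheduling prevents atrophy, but it would justify independent validation and then a trial of genotype-guided scheduling.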